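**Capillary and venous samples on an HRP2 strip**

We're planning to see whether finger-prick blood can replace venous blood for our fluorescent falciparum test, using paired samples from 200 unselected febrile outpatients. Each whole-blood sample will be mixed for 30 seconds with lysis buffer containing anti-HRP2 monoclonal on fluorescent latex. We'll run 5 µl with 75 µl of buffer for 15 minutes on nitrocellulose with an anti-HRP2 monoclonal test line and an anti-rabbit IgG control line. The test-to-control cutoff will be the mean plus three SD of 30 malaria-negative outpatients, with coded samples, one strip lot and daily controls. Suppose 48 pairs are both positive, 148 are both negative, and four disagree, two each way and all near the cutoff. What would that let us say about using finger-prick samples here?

Your counts would give 196 agreements in 200 pairs, or 98%, with a kappa of about 0.95. Taking venous blood as the comparator, finger-prick blood recovers 48 of 50 positives (96%, with a 95% interval of roughly 87–99%) and 148 of 150 negatives (98.7%, roughly 95–100%). Two disagreements each way, all near the cutoff, are what ordinary measurement scatter would produce.

I did consider whether bilirubin, lipids or rheumatoid factor could mislead you by altering fluorescence, flow or antibody bridging. To affect this comparison, they would need to act differently in two samples from the same person, and their capillary and venous levels should be very similar. Running 5 µl with 75 µl of buffer and reading a ratio further limits optical and flow effects. Rheumatoid factor could make an occasional pair falsely positive, but that would affect the assay's accuracy with either sample.

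Squeezing a finger can also dilute blood with tissue fluid. If that were large enough to matter, you would expect an excess of venous-only positives, and your even split gives no hint of one, although four discordant pairs cannot exclude a small bias. The anti-rabbit control line does need labelled rabbit antibody to capture, either the detector itself or a separate control particle. Its absence would be obvious on the first control strip, so valid daily controls settle that point.

You could therefore say that finger-prick blood agrees closely with venous blood, shows no evident directional bias, and is a reasonable replacement for positive or negative calls with this test in these outpatients. Report the positive and negative agreement with their intervals, noting that borderline samples can flip with either collection method. Sensitivity and specificity for infection itself would be a separate claim, requiring microscopy or PCR as a reference.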